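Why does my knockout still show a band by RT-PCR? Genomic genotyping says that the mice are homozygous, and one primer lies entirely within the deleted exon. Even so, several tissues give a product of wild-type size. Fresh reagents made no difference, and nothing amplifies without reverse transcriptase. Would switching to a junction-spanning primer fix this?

Search the genome for retrocopies of your gene, then identify the band by its sequence. Retrocopies are spliced mRNAs that have been reinserted as DNA, so they already contain the exon junctions and can bind a junction-spanning primer too. Your deletion leaves them in place, and their RNA passes the no-RT test like any other transcript.

Use the whole spliced mRNA as your query, and look for intronless hits in more than one assembly. If you lack sequence resources, try your intron-spanning primers on genomic DNA, where a cDNA-sized product suggests a copy.

Next, clone the knockout band and sequence several clones, since more than one copy may contribute. Variants matching another locus identify a copy, while scattered changes matching no locus are probably polymerase errors. If you recover the parent itself, investigate contamination, genotyping and the extent of the deletion.

For routine checks, use a restriction site unique to the parent and look for loss of its fragments, with pure parental product as a digestion control. You will still need primers outside the deletion to exclude exon skipping.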